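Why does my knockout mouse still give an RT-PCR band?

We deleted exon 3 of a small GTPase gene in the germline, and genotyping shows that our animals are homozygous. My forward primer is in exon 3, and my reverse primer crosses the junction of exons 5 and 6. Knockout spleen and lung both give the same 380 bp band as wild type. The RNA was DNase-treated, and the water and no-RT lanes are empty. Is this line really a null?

It may well be. Genomes contain retrocopies, which are spliced mRNAs reinserted elsewhere as DNA. A recent one keeps both primer sites, junction included, and survives your deletion. If transcribed, it gives your 380 bp band with clean no-RT lanes. Mouse Rap1a behaves this way, although nobody can say from that how common it is.

1. Search the genome with your spliced mRNA sequence for intronless matches. Include other genes' introns and alternative assemblies.
2. Align any copies with your gene, and choose an enzyme that cuts only the parental amplicon.
3. Run digested and undigested products from both genotypes, with pure parental product to confirm complete cutting. A true null loses the fragments and keeps only the uncut band.
4. Clone the knockout product, sequence several clones, and match their variants to genomic loci.

Base your verdict on the identity of the product. Truly parental sequence points to contamination, misgenotyping or incomplete deletion. Before declaring a null, also use primers flanking the deletion to look for transcripts that skip exon 3.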